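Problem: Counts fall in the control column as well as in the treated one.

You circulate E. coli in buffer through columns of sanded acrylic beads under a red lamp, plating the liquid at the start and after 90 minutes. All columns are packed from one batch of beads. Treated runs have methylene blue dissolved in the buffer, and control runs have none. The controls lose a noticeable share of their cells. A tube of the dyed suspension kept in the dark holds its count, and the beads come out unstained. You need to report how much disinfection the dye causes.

Likely cause: Cells are sticking to the sanded acrylic. Roughened plastic can take a substantial share of a suspension out of the liquid without killing it.

First decide whether the treated columns share this loss. A plain support can be a misleading control when the sensitizer is applied as a coating, because the cells then meet a different surface. A hydrophobic fluorinated coating can nearly abolish the loss seen on rough plastic, so subtracting that loss would understate the killing.

Here the dye is dissolved, and the beads remain bare in every column. The cells meet the same acrylic in both sets of runs, and the dark tube shows that the dye alone does not lower the count. The ordinary control subtraction is appropriate.

Remedy:

1. Run at least three treated columns and three controls. Match bead mass, flow, aeration, temperature, illumination and sampling times.
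2. For each run, calculate the log reduction, L = log10(initial count / final count).
3. Average L within each group.
4. Calculate the dye's effect as mean L(dye, lit) − mean L(no dye, lit). Because the control was also illuminated, this allows for adhesion and for any damage from the lamp or its heat. It assumes that these losses act independently of the dye's action.
5. Calculate the standard error of the difference as √(s₁²/n₁ + s₂²/n₂), where s is each group's standard deviation and n is its number of runs.
6. If you need a percentage, convert the corrected value E using 100 × (1 − 10^(−E)). A corrected reduction of 1 log means that the treated liquid holds 90% fewer viable cells than the control would predict.

Report the corrected reduction with its uncertainty, and give the control loss alongside it. The falling control count is a real background in these columns and should be subtracted.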